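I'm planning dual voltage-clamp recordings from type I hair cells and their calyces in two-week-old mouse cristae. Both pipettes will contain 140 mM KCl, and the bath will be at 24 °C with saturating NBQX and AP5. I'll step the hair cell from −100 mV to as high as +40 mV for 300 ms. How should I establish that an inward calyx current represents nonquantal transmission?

Most people would first ask about glutamate receptor currents, but your antagonists take care of those.

I would look at the fact that your stimulating electrode sits almost against the detector and is filled with something the detector responds to. Only a seal and a cell keep the two apart. When such a barrier fails, the command can push ions straight onto the detector, so the response still follows the timing and size of the stimulus.

Here, an unsealed hair cell pipette produces graded calyx currents with fast and slow components, probably by ejecting K+. Your antagonists won't exclude this, and you could report resistive coupling plus cleft accumulation with no intact hair cell involved.

So validate each block from its own presynaptic records, before leak subtraction. Holding voltage divided by holding current should exceed roughly 100 MΩ. Steps of ±10 mV around −100 mV should show membrane capacity transients, and depolarizations should give nonlinear activation and tails. Give these checks the most weight. Then examine the calyx, where symmetric on and off jumps indicate the artifact, as does a slow time constant within about 10% of that from a +10 mV step to the calyx itself. Claim transmission only from blocks that pass.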